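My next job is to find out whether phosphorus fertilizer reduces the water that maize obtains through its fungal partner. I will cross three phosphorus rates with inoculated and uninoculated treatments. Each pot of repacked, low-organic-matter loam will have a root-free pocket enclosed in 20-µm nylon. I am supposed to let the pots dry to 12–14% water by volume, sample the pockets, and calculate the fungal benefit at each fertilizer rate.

Simple subtraction would treat the nylon as invisible to water. That works for quartz sand around 11–12%, but in drying loam the nylon slows flow even when tightly packed. What looks like phosphorus reducing a fungal benefit could be phosphorus changing how well hyphae offset my enclosure.

I'll pack replicate fungus-free cores with and without mesh across the center, put tensiometers 1.25 cm above and below it, and dry them at similar rates. If mesh increases the potential difference, I'll translate the lower readings through the retention curve into pocket moisture expected with and without mesh. Each of my six treatments needs predictions at its own pot moisture, since fertilizer can change plant size and water use.

Can I be sure this will isolate the fungal benefit? I can't. Bigger plants still pull more water, and my predictions come from another setup. I can at least check that uninoculated pockets follow the prediction with mesh. If there is a barrier, I'll present every phosphorus rate against both baselines and won't call the full difference a field benefit.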